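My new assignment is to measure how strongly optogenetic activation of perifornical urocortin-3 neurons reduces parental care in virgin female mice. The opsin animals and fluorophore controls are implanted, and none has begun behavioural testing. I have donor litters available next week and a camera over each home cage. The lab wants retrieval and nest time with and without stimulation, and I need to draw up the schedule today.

A quick baseline-then-laser comparison could make susceptible females look resistant. Just one unstimulated encounter can teach parenting that activation no longer overrides. I therefore cannot afford pup familiarisation, retrieval screening or counterbalancing.

I will keep everyone pup-naive, habituate them to the room and tether, and run ON, OFF, ON on consecutive days, treating controls identically. Each home-cage test gets two pups aged one to four days, placed opposite the nest and removed five minutes after first snout contact, or immediately after a bite.

I will score pups retrieved, latency, nest time with pups and investigation bouts, censoring the latencies of non-retrievers. My test is the group-by-session interaction. I expect the deficit mainly on day three, when controls should have improved, so a dull first day will not stop me.

I must also check locomotion, histology and whether suppression lingers into OFF. The order effect rests on few animals, so I would pilot both orders if I had spares. Acute and cumulative stimulation effects will remain inseparable.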